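Within half an hour of meeting the cytokine IL-13, a B cell phosphorylates the signalling protein STAT6. Yet some donors make plenty of a shortened receptor that gives this signal while suppressing later responses. Rank donors by phosphorylation, and you can put poor responders near the top.

In worm embryos, certain pairs of gut cells rotate to lie above and below the gut cavity. Their nuclei can reach those positions even when the cells stay put, so scoring nuclei makes badly affected mutants look almost normal.

Both observers are watching something that can go right while the full process goes wrong.

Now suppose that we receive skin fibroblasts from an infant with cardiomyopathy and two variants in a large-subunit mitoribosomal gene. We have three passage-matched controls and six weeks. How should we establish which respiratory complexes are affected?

Any quick survey will judge each complex by one part, and a part can be present without a working whole. The common antibody cocktail judges complex IV by MT-CO2. That band is our phosphorylation signal, or our nucleus, and trusting it could make a combined deficiency look confined to complex I.

Although mitoribosomes make MT-CO2, it can remain normal in these cells while complex IV is deficient. Nobody knows how often, or for certain why. So run the cocktail, blot nuclear-encoded COX4 on a separate membrane, and measure respiratory chain enzyme activities. Call complex IV spared only if its activity and several subunits are normal.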